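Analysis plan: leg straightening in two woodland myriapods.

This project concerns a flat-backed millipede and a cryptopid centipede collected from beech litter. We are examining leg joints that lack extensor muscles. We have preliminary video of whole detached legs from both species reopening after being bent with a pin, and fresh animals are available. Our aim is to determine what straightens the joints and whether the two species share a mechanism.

**Rationale.** Whole-leg recoil will not count as evidence of elasticity. A constricted coxa may retain hemolymph after detachment, allowing the imposed bend to generate the pressure for extension. Our conclusions will therefore rest on preparations from which fluid can escape.

**Preparation.** Animals will be killed with ethyl acetate vapor and used immediately in buffered saline. Ethanol-fixed specimens will be excluded because their muscles shorten. We will photograph each coxal opening.

**Sequence.** In each species, we will film comparable bends under these conditions.

1. The leg will remain attached, with and without raised trunk pressure.
2. It will be detached with its coxa and flexed repeatedly.
3. The coxa will be removed.
4. One joint will be isolated by transecting both adjoining segments halfway along, with the ends left open.
5. If that joint extends, its ventral membrane will be cut and its dorsal hinge preserved.

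**Analysis.** We will time extension from release to a fixed angle, recording failures separately. Stage 2 times will be plotted against trial order to look for slowing consistent with leakage. The primary outcomes are the change from stage 2 to stage 3 and the persistence of extension at stage 4.

**Decision rules.** Abrupt slowing without the coxa, such as from a fraction of a second to several seconds, together with inert isolated joints, will be reported as probably reflecting mainly local hydraulics. Rapid extension of isolated joints will support elasticity, and its loss at stage 5 will implicate the membrane. If only whole legs prove testable, we will report passive extension independent of trunk pressure, with local pressure as the likely but untested explanation.

**Limitations.** The procedure has a small, qualitative evidence base, and cutting damages tissue. We will not convert time ratios into force shares. Confirmation will require torque measurements across angles at controlled pressures. Trunk pressure and ground contact may also contribute in life.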